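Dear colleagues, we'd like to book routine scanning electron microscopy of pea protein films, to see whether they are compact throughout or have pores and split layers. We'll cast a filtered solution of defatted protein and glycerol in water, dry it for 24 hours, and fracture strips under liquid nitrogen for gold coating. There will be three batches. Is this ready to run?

We always pause when a continuous-looking edge is to be read as a uniform film, because a change in makeup needn't leave a mark on a broken surface. In films cast from wax emulsions, wax can build up at both faces without appearing as layers in the fracture, probably for that reason.

That problem requires a separate phase that can collect somewhere. Your protein is defatted, you add no lipid, and glycerol mixes with the aqueous protein, so there is no fatty layer to overlook. The pores and splits you want to find are physical gaps, which this technique shows well. The plan is ready, so please send strips from all three batches.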